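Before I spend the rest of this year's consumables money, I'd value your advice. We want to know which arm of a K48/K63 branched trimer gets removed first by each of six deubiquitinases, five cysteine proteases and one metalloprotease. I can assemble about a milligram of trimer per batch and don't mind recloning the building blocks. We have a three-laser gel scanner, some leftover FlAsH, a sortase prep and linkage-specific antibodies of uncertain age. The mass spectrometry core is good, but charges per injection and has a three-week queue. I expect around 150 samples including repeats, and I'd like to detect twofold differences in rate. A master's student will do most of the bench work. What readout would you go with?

I'd use a two-color gel assay, with a different dye covalently attached to each distal ubiquitin. The color of the diubiquitin intermediate tells you which arm remains, and 150 samples fit on about a dozen gels. Skip the FlAsH, because it impairs USP54 and might slow some of your enzymes too, distorting your comparison.

Reclone the distal ubiquitin as K48R/K63R with a short N-terminal extension containing one cysteine. Label separate portions with Alexa Fluor 488 and 647 maleimides, using a threefold excess at pH 7.2 for two hours without DTT, then quench and purify. Sortase also works, but needs labeled peptides. Attach the arms sequentially to a proximal ubiquitin lacking its last two glycines, using Ubc13/Mms2 for K63 and UBE2R1 for K48, and purify after each step.

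Start with 1 µM trimer in 50 mM HEPES pH 7.5, 100 mM NaCl and 2 mM DTT, without EDTA for the metalloprotease's sake. Scout each enzyme from 1 nM to 1 µM, then take seven time points in triplicate. At 10 µL per sample, the whole study uses about 40 µg of trimer. Quench in SDS buffer without boiling, scan before staining, and quantify each band as a fraction of its channel's lane total. Initial rates below about 20% conversion should resolve twofold differences.

Before the full series, have the student pilot OTUB1 and AMSH, if available, which should remove the K48 and K63 arms respectively. Make a dye-swapped trimer to expose label bias, and compare with unlabeled trimer by Coomassie before settling each enzyme's concentration, since extra enzyme can hide dye interference. The arginine substitutions can also affect recognition, so check each enzyme on mutant and wild-type dimers.

Spend the money on dyes and precast gels, keeping a little for intact masses of the finished substrates. If an enzyme dislikes the dyes, use mass spectrometry with one 15N-labeled arm for that enzyme alone. I wouldn't trust the antibodies for twofold differences.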